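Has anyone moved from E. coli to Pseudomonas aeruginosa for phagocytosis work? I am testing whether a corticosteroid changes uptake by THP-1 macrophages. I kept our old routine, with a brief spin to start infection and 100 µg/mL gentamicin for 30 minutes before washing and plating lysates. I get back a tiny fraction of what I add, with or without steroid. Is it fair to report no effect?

Not yet, because a dose that clears E. coli may leave another species alive outside your cells. When recovery is tiny, those leftovers can outnumber the ingested bacteria and flatten a real effect. Bordetella bronchiseptica, for instance, can need around 1 mg/mL in a half-hour treatment, while its intracellular yield may be a mere 0.01%. That concentration is thinly supported even for Bordetella, so measure what your organism needs.

Make sure your isolate is gentamicin-susceptible. Then set up your usual inoculum in medium alone, with your present dose and 0.25, 0.5, 1 and 2 mg/mL. After 30 minutes at 37 °C, rinse the bacteria free of antibiotic and spread each sample completely. Go with the lowest level at which nothing grows across repeats.

Many Pseudomonas strains are also cytotoxic. If yours is, drop the spin, since damaged macrophages stop shielding their contents. Compare lactate dehydrogenase with uninfected wells just before lysis, and cut the inoculum or infection time if it is raised. Back up your conclusion with inside/outside staining, as high doses might kill some internal bacteria too.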